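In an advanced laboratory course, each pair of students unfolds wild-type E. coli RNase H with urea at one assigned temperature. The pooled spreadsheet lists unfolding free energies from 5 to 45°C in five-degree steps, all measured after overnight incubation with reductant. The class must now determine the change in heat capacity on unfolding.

Plot the values before fitting them. Below 15°C this protein's apparent ΔG levels out, so using the whole spreadsheet understates the curvature and hence ΔCp. The unexplained effect requires one cysteine, persists in reductant, and is absent from the cysteine-free variant.

Fit 15–45°C to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], with absolute temperatures and ΔHs the enthalpy at the stability maximum, Ts. Omit and report colder values that systematically exceed the extrapolation beyond measurement and prediction error. For any other protein, determine the cutoff afresh.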